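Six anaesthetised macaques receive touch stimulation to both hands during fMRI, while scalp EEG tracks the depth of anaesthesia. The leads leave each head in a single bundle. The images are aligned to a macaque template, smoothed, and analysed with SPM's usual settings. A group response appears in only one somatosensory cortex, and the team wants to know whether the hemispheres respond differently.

Write measured intensity as aS, where S is undisturbed intensity and a represents local dimming by EEG equipment. SPM requires aS to exceed 80% of the global mean throughout, so dimming average-brightness cortex by roughly a fifth in one animal leaves it untested for everyone. Therefore, inspect masks and mean images first.

Each animal's smoothed mean, M, also contains a. Where signal survives, multiplying its volumes by G / M, with G the across-animal mean and near-zero M excluded, therefore restores group-average brightness. Refit and recheck coverage, because shared dimming persists. Noise scales equally, so signal quality is unchanged.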